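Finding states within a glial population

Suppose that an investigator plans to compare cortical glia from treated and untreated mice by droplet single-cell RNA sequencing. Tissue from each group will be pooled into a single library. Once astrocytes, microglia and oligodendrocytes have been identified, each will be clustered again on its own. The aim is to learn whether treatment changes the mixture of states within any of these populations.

Before computing principal components, take Cmss1 and Cdk8 out of each population's variable features. These genes can be elevated across cell types in one library, enough to pass a twofold cutoff and distort the subclusters. Conventional mitochondrial, ribosomal, sex and dissociation lists do not contain them, and ambient RNA correction can leave the difference in place.

In Seurat, append both symbols to the customary exclusion vector, `exclude`. After `SCTransform` or `FindVariableFeatures`, run `VariableFeatures(obj) <- setdiff(VariableFeatures(obj), exclude)` and proceed to PCA. Every count remains available for inspection. Although some libraries are unaffected, the step costs so little that it is a sensible default without preliminary testing.

Interpretation needs similar care. When each group supplies one library, the animals and the preparation change together with the treatment. A difference in these genes might be an artifact, or it might be real expression in those particular mice. Cluster without the pair, therefore, and describe neither as responsive to treatment unless replicate libraries support the claim.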